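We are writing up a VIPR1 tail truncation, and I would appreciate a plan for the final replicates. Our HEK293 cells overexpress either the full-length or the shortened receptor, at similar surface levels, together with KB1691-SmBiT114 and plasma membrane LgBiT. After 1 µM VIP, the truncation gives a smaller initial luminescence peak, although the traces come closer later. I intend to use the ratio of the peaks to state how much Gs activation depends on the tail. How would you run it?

Build the replicates around a Gq/11-blocked condition. VIPR1 activates Gq/11 as well as Gs at the plasma membrane, and KB1691 picks up a fast, short-lived Gq/11-dependent signal just where you are measuring. Your smaller peak could reflect a loss of either pathway, and more untreated replicates or vehicle wells will not tell you which.

1. Harvest both transfections at about 24 hours by washing, lifting and pelleting for 3 minutes at 500 × g.
2. Suspend each in assay buffer (135 mM NaCl, 5 mM KCl, 1.8 mM CaCl₂, 0.4 mM MgCl₂ and 20 mM HEPES, pH 7.4) supplemented with 5 µM coelenterazine-h.
3. **Treat half of each with the Gq/11 inhibitor YM-254890 at 1 µM, and never wash it out.** Match the other half with 0.1% DMSO.
4. Transfer 100 µL portions to white plates and incubate at 37°C for 30 minutes.
5. Measure every 30 seconds, for 5 minutes before and 30 minutes after adding 1 µM VIP or vehicle to all four conditions.
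6. Express each well as a fold of its mean baseline, then calculate mean VIP minus mean vehicle within each condition.

Base your Gs claim on the two YM-254890 curves, viewed in full before you take peaks or areas. If the truncation still responds less, that supports reduced Gs activation. If the deficit disappears, it depended on Gq/11. You can estimate that component for each construct by subtracting its inhibited response from its DMSO response.

For the supplement, verify with a p63RhoGEF recruitment sensor that Gq/11 was activated and then blocked. Also test that the compound has no effect in cells lacking Gαq and Gα11, and abolishes whatever persists in cells lacking Gαs and Gαolf.

Describe the removed signal as "Gq/11-dependent," because this does not demonstrate direct binding, and crosstalk makes its size approximate. Recheck before extending the conclusion to low VIP doses or native receptor levels, where the approach is not established.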